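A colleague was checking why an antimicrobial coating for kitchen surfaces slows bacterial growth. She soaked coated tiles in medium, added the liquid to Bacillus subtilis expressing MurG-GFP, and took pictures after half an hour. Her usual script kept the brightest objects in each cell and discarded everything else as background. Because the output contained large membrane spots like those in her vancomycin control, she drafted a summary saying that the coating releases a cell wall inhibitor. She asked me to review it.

The summary goes beyond the evidence, and the script discards the most informative signal. Depolarization by valinomycin also produces large MurG foci, because the fluid domains that carry the protein cluster while it stays on the membrane. A coating that depolarizes cells might pass her test just as vancomycin does.

She should return to the raw images and score faint membrane foci and cytosolic fluorescence alongside the large spots, using only phase-dense cells. Persisting small foci would resemble valinomycin, their absence would resemble vancomycin, and cytosolic signal would resemble nisin. She should repeat with all three references, supplying 300 mM KCl and a matched control for valinomycin. A 10-minute sample is needed because small foci decline during longer depolarization.

These qualitative patterns may not carry over to coating ingredients. Before naming a mechanism, she should test the potential with both DiSC3(5) and GFP-MinD, then overlay GFP-MreB frames taken 30 seconds apart. Complete overlap of unclustered, membrane-bound MreB would support her claim that wall synthesis stops.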